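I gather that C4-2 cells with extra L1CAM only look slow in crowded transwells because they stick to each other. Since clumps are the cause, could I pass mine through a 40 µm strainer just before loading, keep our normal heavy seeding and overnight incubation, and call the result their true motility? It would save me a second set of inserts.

Keep the second set. Sticking together is the probable explanation, but strained cells can reaggregate, and a secreted attractant accumulating in the upper chamber could also retain them. What is known to put these cells ahead of controls is lower density combined with shorter incubation.

Run 2 × 10⁵ cells per 24-well insert for 16 hours beside 2 × 10⁴ stopped at an early, countable time piloted in both lines. Compare each with its own controls. Report both ratios if they conflict, and track single cells before claiming individual motility.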